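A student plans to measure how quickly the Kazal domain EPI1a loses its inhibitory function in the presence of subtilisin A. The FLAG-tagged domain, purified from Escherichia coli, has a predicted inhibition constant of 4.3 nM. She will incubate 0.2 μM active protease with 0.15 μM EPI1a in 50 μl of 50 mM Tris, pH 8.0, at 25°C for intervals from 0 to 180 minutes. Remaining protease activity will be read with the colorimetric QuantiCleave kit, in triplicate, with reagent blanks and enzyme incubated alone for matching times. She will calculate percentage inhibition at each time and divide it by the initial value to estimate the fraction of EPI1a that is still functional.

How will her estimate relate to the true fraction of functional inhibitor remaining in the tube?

The protease is in excess over the inhibitor, 200 nM against 150 nM, and both are far above the predicted inhibition constant of 4.3 nM. These are titration conditions, in which almost every functional EPI1a molecule occupies one enzyme molecule.

Saturation would hide degradation if there were spare inhibitor to replace the molecules lost, but there is almost none here. The tight-binding equation gives about 140 nM complex initially, or 70% inhibition, with only 10 nM inhibitor free. If half the EPI1a is inactivated, the complex falls to about 72.5 nM and inhibition to 36%. Her estimate would then be 0.52 against a true fraction of 0.50. Some dissociation on adding substrate could lower the inhibition readings, but would largely cancel on division by the initial value. The matched enzyme-only incubations allow for subtilisin losing activity by itself.

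Her estimate should therefore track the true functional fraction closely and almost linearly, overstating it by only a couple of percentage points, so the time course will show how quickly EPI1a loses function.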